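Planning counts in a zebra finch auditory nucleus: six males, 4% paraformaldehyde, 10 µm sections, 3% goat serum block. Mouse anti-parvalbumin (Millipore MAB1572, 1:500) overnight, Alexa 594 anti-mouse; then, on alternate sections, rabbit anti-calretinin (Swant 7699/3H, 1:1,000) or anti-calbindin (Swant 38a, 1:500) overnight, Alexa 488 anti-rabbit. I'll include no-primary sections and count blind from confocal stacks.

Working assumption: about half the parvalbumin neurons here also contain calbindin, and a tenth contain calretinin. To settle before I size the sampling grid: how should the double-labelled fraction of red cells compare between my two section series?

The primaries come from different host species, so red reports parvalbumin and green reports whichever rabbit antibody that section received. Alternate sections sample essentially the same parvalbumin population, giving both series a comparable denominator.

Could antibodies raised against non-finch proteins label the wrong targets here? No-primary sections would not reveal that, since they only test secondary binding and autofluorescence. However, these calcium-binding proteins are well conserved across vertebrates and are routine markers in birds. The most plausible cross-reaction is between the close relatives calbindin and calretinin. Even if the calbindin antibody labelled every calretinin cell, 50% would rise to at most 60%. Erasing the difference would require the calretinin antibody to label most calbindin cells, which is unlikely for an antiserum routinely used to distinguish them.

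On the working assumption, about 50% of red cells should also be green in the calbindin series and about 10% in the calretinin series, a fivefold difference. Size the grid for the rarer class: 300 red cells per series per bird gives roughly 150 and 30 double-labelled cells.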